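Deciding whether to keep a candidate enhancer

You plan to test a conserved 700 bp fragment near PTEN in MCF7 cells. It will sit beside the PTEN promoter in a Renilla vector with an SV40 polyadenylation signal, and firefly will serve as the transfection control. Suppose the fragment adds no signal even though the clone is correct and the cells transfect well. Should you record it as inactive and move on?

That result would not be enough. In MCF7 cells, with the PTEN or NUDT21 promoter, an enhancer can raise output from a weak proximal polyadenylation site (PAS) while output with SV40 is flat or reduced. The likely explanation is better processing at the weak site, with little to gain at the strong one. Whether this involves the cleavage machinery, elongation or termination is unresolved.

What to do:

1. Build four constructs, which is the change that matters most. Use the PTEN promoter with and without the fragment, each ending in either the SV40 PAS or PTEN's proximal PAS. In the proximal pair, remove SV40 completely and include about 100 bp around the new site.
2. Transfect equimolar amounts in 24-well plates, using 400 ng per well for a 5,000 bp plasmid and 100 ng of firefly control. Read at 24 hours.
3. Calculate the fragment's firefly-normalized fold change for each PAS, then divide proximal by SV40. Expect roughly two to five for a responsive combination. A ratio within replicate scatter of one means SV40 suffices under these conditions.
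4. If the ratio is higher, examine the RNA before attributing it to processing. Check stability by actinomycin D chase and the start site by 5′ RACE. Measure read-through by qPCR, using linearized plasmid, DNase-treated RNA and random hexamers.
5. Whatever the reporters show, perturb the endogenous element. Measure isoforms and total mRNA at rest and after 24 hours at pH 6.5. Losing one copy of the known PTEN enhancer blocks the acid-induced switch to the short isoform while barely changing resting isoforms, total mRNA or protein.

Is this sure to reveal activity? No. The reporter effect is established for two enhancers, and your fragment may behave differently or really be inactive. A reporter gain also need not mean more endogenous PTEN. The comparison does tell you whether SV40 is masking an effect in your assay. Keep the fragment as a candidate until both the four constructs and the isoform measurements are done.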